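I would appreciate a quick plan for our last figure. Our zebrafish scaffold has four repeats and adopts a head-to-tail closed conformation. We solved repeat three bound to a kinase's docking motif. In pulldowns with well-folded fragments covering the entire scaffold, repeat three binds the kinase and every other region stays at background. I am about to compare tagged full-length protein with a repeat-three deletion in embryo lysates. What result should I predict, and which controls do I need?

Predict a drop towards background. Deleting a binding domain can raise recovery when it opens a protein and reveals other sites for the partner. Your fragments show only one site, so opening would reveal nothing to replace it.

Go ahead with wild-type, deletion and tag-only pulldowns in at least three independent experiments. Confirm comparable kinase input and intact bait, then divide recovered kinase by captured scaffold. Read a loss in the usual way, as evidence that the full-length interaction requires repeat three.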